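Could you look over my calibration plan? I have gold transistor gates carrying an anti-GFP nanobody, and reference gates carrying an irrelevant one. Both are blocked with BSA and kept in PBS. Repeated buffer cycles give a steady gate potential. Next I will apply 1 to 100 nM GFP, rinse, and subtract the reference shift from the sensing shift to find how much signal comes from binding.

Subtracting after steady blanks is customary, but blanks contain no protein. A BSA-blocked reference can rise in potential after touching proteins that rinse away, and subtraction turns that rise into apparent signal.

Keep all gates overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse before taking baselines. This should suppress the shift while sparing binding. The evidence covers few surfaces, so run your GFP series on spare treated and untreated references. Subtract only once treated references stay within blank scatter and sensing gates still respond.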